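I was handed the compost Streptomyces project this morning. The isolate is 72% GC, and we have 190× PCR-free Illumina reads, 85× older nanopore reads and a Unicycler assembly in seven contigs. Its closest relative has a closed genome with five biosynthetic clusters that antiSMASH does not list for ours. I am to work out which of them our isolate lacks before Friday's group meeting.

First I need to assemble the nanopore reads alone, in Canu. Unicycler mainly uses them to untangle an Illumina graph, so anything missing from that graph can stay missing, even with our deep PCR-free library. Above 70% GC, that could cost a tenth of the genome or more. The evidence is thin and labs differ, with nearly complete hybrids possible at 30–68%, so I must test this isolate.

I'll subsample to see whether size and contiguity level off, then polish with Pilon, since leftover indels spoil cluster predictions. Next I'll calculate (long-read length − hybrid length) / hybrid length and align the assemblies, discounting contaminants and duplicated ends. Extra sequence with ordinary nanopore depth and little Illumina depth would suggest library bias.

I'll annotate both and match clusters by nucleotide alignment, flagging split ones and those at contig ends. Finally, I'll map raw long reads to the relative. On Friday, "absent" applies only where those reads and the Canu assembly agree. Anything unresolved is "not detected in this assembly", with the assembler named.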